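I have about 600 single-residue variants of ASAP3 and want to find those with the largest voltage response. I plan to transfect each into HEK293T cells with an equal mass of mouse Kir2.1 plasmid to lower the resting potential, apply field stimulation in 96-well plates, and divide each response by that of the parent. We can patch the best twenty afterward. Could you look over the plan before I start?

Replace Kir2.1 before running the library. It alters the sensor itself, shifting the midpoint positive and costing ASAP3 about half its response, even under voltage clamp. The suppression needs no ion flow. Because single substitutions change the loss considerably, your winners may simply be the variants that tolerate Kir2.1. Dividing by the parent leaves that bias intact, and patching hits cannot rescue good variants you discarded.

1. Try chicken Kir2.2, which interferes much less. Its suitability for setting the potential needs checking, so titrate its DNA against measured resting voltage.
2. Clamp the parent and several variants from −120 to +80 mV, with and without Kir2.2. Normalize fluorescence to −120 mV.
3. Calculate ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone). Fit a Boltzmann curve to each cell to obtain its midpoint.
4. Start screening if losses are around a tenth or less, midpoints barely move and the variants keep their order.

If you must retain Kir2.1, try the S1 substitution corresponding to A79W, checking its protection, voltage curve and kinetics in ASAP3 first.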